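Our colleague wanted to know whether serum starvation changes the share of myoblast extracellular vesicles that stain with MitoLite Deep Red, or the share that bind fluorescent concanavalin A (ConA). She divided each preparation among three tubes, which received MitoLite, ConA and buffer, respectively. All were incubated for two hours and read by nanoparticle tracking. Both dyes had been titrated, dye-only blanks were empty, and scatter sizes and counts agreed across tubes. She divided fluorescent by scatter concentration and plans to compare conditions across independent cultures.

Her analysis can go ahead as planned. The concern with these reagents arises when they are incubated together in one sample, where ConA can remove nearly all MitoLite detection even though their targets differ. That situation calls for adding MitoLite first and checking both channels against single stains. Here, each tube received at most one dye. The vesicles counted with MitoLite never met ConA, so there is no order of addition to change and no retention to calculate.

Fluorescent concentration divided by scatter concentration from the same tube is the appropriate positive fraction. Her empty blanks argue against dye particles being counted, and the agreement with the buffer tube gives no sign of aggregation.

She should calculate that fraction for each dye and preparation, then compare starved and fed conditions with the independent culture as the unit of replication. The results should be described as MitoLite-positive and ConA-positive particles. They do not show whether the same particles carry both labels, but her question does not require that.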